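Growth inhibition assays are meant to rank vaccines by how well the antibodies they raise suppress a parasite. For unknown reasons, however, rabbit cohorts given an identical vaccine can yield antibodies of different potency. Scatter within a batch can therefore be a poor guide to how far the next batch will move.

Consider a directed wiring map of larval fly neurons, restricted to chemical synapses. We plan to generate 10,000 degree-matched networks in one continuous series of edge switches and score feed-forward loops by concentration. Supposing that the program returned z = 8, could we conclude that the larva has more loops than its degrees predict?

The series is our single cohort, and its networks are the rabbits. Unlike the rabbits, they have a known reason to resemble one another, since each is made from its predecessor. If the series explores too little, its standard deviation will tend to be small and z inflated, inviting a functional explanation for chance wiring. Whether this map suffers must be checked.

For now, the loop is a candidate motif, because even runs this long can disagree widely. Run at least four differently seeded chains and compare their distributions and empirical p-values. If they conflict, switch more edges before and between samples, and report lasting conflict as unresolved.

Even a reproducible result would establish only a larger share of connected three-neuron subgraphs. Rewiring changes that denominator, so to claim more loops, test the raw counts in every chain.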